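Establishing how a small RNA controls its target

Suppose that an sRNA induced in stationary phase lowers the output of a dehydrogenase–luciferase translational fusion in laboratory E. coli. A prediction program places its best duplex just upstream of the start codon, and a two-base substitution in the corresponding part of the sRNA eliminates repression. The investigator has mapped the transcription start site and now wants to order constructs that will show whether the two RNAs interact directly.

Restoring complementarity at the best predicted site seems sufficient, but one sRNA segment can pair with two sites in a message. Mutating that segment breaks both duplexes. If repression requires both, repairing one gives no rescue even though the site is real. Proceed as follows.

1. Before ordering anything, search the whole leader and early coding region for complements to the 10–15 sRNA nucleotides surrounding the substitution. Allow wobble pairs, repeat the prediction with the best site masked, and inspect by eye. Retain short, weak matches, even outside the ribosome-binding region. Everything else depends on this search.
2. Draw each duplex and mark the bases opposite the substitution.
3. Choose changes that restore each duplex while preserving the Shine-Dalgarno core, start codon and local folding.
4. For two sites, build both single-site reporters and a combined reporter, which here carries four changes.
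5. Assay these and the unaltered reporter with empty vector, wild-type sRNA and mutant sRNA. Fold repression is activity with empty vector divided by activity with sRNA. Calculate it within each reporter, since leader changes can alter basal expression.
6. Read the results together. If only the combined reporter responds well to mutant sRNA and escapes wild-type sRNA, both sites contribute. If each single-site reporter responds to both sRNAs, the sites are probably redundant. Persistent wild-type repression thus does not exclude a site.
7. Check the switch by gel shift, comparing both sRNAs on the combined mutant RNA.

A clean switch at one site establishes pairing without further constructs, whereas a failed rescue remains inconclusive until other sites have been sought and tested. If there are none, or joint compensation fails, consider misfolding, a mistaken prediction or indirect control.

Evidence that joint compensation can be necessary is thin, and its frequency is unknown, so let the panel decide for each target. Proving that two sRNA molecules bind simultaneously requires a stoichiometry measurement.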